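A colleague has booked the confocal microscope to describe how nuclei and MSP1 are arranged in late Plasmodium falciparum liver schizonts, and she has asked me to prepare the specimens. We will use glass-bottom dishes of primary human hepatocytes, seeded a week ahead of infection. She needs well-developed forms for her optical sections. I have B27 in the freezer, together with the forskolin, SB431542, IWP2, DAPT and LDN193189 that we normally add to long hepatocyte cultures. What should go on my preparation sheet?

Her pictures depend on parasite size and maturity, so those must decide what I add. Using all five stocks would give me nicely differentiated hepatocytes, probably containing smaller and scarcer schizonts than B27 alone would support. An additive's benefit can vanish in a mixture.

First, I will make serum-free Williams' E with B27 and reserve dishes for it as my baseline. Ordinary serum medium would let permissiveness fall well before infection day.

Second, I will try additives separately. IWP2 at 0.5 µM is the natural lead, since it increases size, DNA content and MSP1, though I should not expect extra parasites. SB431542 at 10 µM is the alternative for more schizonts and better MSP1. DAPT at 5 µM helps only number and size. I can leave the other two in the freezer.

Third, dosing begins the day after seeding and is renewed every day, restarting once the three-hour inoculation ends. I will label the dishes clearly, because anyone returning them to conventional serum medium would undo the gain from IWP2.

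Fourth, and most important, I will not pool the useful compounds on faith. IWP2 with SB431542 sounds attractive, but that pair is untested. I would run it beside the baseline and each compound alone, sharing a donor and sporozoite preparation, and adopt it only if it came out ahead of them all.

Fifth, I will survey dishes on days five and seven, as day three is too soon to judge growth. I will keep separate records of counts, HSP70-defined area, DAPI, MSP1 and surviving host nuclei. My choice will rest on medians from about 100 schizonts per dish, in at least three independent experiments.

Finally, a control with 3 µM CHIR99021 should reduce day-five size without affecting number if Wnt signalling is involved. I will also tell her that direct effects of these additives on the parasite have not been ruled out, so she should image baseline dishes too.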